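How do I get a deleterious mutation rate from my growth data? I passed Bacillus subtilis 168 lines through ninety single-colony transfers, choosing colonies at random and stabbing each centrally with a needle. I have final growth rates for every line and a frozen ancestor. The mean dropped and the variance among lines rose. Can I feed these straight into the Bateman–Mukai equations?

Those equations attribute your decline to unselected mutations, and ninety central stabs may have been ninety rounds of selection. Sampling the starved interior can yield hardy, slow-growing lines, whereas sampling the margin yields faster ones. Your rate estimate scales as the squared decline divided by the variance, so it inherits that distortion.

The dependable remedy is to restart from your ancestor with mixed colonies:

1. Dot each plate before inoculating, and use the isolated colony nearest the dot at a fixed age.
2. Collect all of it, margin too, and vortex in 1 mL sterile PBS until fully dispersed.
3. Replate promptly, diluted enough to separate the colonies.
4. Count viable cells per colony periodically. The base-2 logarithm approximates generations per transfer.

Even then, mutants compete during colony growth. Simulate that growth with one random founder per transfer, report the range of rates that fits, and count mutations by sequencing.

Describe your existing lines as center-picked and compare their heat and ethanol survival with the ancestor's. The evidence comes from E. coli, so I can offer no correction factor for Bacillus.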